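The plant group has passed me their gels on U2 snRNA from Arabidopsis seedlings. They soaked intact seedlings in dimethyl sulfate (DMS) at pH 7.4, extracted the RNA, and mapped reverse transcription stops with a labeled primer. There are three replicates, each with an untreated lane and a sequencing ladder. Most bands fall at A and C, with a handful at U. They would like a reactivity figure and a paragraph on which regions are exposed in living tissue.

Normally I would erase everything except A and C, but that could throw away evidence of modification. Pseudouridine looks like U in a sequencing ladder and appears to react more readily with DMS. Calling those bands odd folding would be just as premature.

I'll plot separately every U and G stop that reproducibly exceeds the untreated lane, masking them only in the folding input. Then I'll compare the uridines with known modification sites and request RNA that never saw DMS. Treatment with the carbodiimide CMCT, followed by carbonate at pH 10.4, leaves adducts on pseudouridine while clearing ordinary U and G. I'll map the remaining stops beside a sample lacking CMCT.

A uridine positive with both reagents is probably an exposed pseudouridine. One positive only with DMS may have unusual surroundings. Until tested, my paragraph will say "possible pseudouridine, or an effect of local environment."

Support for this link is thin and varies between labs, so I need that check before trusting it in plants.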